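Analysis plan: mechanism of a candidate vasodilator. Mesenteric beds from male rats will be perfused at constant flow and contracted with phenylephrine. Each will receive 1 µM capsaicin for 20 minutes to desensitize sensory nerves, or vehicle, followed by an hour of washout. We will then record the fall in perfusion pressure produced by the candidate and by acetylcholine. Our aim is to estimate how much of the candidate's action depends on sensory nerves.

Assigning all lost dilation to nerves could mislabel an endothelial dilator as neural. Capsaicin releases calcitonin gene-related peptide (CGRP), which can nearly abolish stimulated endothelial nitric oxide (NO) production within an hour. Prostanoids compensate, so acetylcholine relaxation looks normal.

Because this evidence comes from one laboratory, our first analysis will test NO separately. Companion beds will receive 10 µM indomethacin for 15 minutes and thereafter, then 70 mM KCl replacing equimolar sodium to disable hyperpolarization. We will apply 100 nM acetylcholine for one minute, before capsaicin or vehicle and at the candidate's dosing time. Reduced relaxation with a preserved response to the NO donor SNAP (300 nM, two minutes) will be reported as an endothelial treatment effect.

The primary estimate will be the candidate's percentage relaxation after vehicle minus that after capsaicin, at matched phenylephrine tone, under indomethacin plus 100 µM nitro-L-arginine (at least 45 minutes). A remaining difference supports neural involvement, which we will corroborate with 300 nM CGRP(8–37) in untreated beds. If none remains, either NO loss or nerves acting through NO could be responsible.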